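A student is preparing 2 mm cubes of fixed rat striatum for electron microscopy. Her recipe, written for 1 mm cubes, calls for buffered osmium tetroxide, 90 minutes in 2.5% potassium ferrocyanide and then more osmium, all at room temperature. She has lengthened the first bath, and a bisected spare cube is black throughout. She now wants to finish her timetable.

**Why can't she simply keep or scale up the 90 minutes?**

Short baths can leave gradients, while long ones remove osmium from the outside inward and can eventually disintegrate tissue. Osmium's square law ignores this loss.

**Is there a fixed safe limit?**

None is agreed. Some labs see damage beyond about 12 hours, yet 17–22 hours followed by more osmium can stain such blocks well.

**How should she choose?**

She should follow a validated protocol completely, or test several durations with later steps unchanged, taking the shortest that gives clear edge and core membranes in electron micrographs.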